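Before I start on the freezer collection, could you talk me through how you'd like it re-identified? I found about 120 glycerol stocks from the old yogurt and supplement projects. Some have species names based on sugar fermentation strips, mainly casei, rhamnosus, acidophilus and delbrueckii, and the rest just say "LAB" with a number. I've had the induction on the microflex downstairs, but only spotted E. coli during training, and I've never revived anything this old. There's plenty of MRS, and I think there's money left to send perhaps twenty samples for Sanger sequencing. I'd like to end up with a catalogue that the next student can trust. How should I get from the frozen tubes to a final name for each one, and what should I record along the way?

Work in batches of twenty. Scrape each stock, without thawing, onto MRS and incubate anaerobically at 37°C for 48 to 72 hours. For failures, try MRS broth with 0.05% cysteine, or lactose M17 for yogurt streptococci.

Restreak each colony type twice, check Gram stain and catalase, and freeze fresh stocks in 20% glycerol at −80°C.

Smear young colonies in duplicate, add 1 µL of 70% formic acid, dry and add matrix. Accept agreeing scores of 2.0 or above, and tube-extract the rest. On older stock libraries, zeae at 1.7 to 1.99 may well be its close relative rhamnosus, so check those and any borderline casei by rhamnosus-specific PCR before naming them. Save sequencing for unresolved isolates, using 16S for unknowns and pheS for the casei group. Expect some strip names to change.

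Record box position, original label, growth conditions, morphology, top two species and scores, library version, sequence files and final name with its evidence. Keep the originals.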